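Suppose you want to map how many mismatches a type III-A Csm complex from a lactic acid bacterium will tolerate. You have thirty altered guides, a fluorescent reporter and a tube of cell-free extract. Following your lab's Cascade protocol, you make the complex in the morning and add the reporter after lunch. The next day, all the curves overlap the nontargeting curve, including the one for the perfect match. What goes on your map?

Nothing goes on it yet. The morning's head start helps Cascade, but it can make a functioning Csm complex look dead. Nobody knows why, and the evidence covers few systems. So repeat the perfect match with every plasmid present from the beginning. Include targets near the start of the transcript, since a late site may show nothing. Subtract background, divide by the nontargeting signal, and build your mismatch series around a guide that clearly represses. If you still want a head start, first test that guide on both schedules, each with its own nontargeting control.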